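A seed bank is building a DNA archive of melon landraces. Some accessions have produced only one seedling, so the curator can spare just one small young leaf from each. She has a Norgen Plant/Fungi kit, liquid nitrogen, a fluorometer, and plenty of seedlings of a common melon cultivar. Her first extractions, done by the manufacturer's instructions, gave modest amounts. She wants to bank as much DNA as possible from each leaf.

**Which change should she try first, and why?**

She should replace the 65°C lysis with room-temperature lysis, expecting about half again as much DNA. Scarce tissue invites extra heating, but in this CTAB kit heat may also free contaminants that keep DNA from binding the column.

**How should she process a leaf?**

She grinds up to 100 mg frozen, adds 500 µL Lysis Buffer L and 1 µL RNase A, and vortexes for 20 seconds. The tube stands for 10 minutes at about 25°C, with two or three inversions. She mixes in 100 µL Binding Buffer I, ices it for 5 minutes, spins it through the filter column at 20,000 × g for 2 minutes, and resumes the instructions.

**How far can she trust the change?**

The evidence is limited to one laboratory, so she should first split about ten powders of the common cultivar equally between temperatures. A fluorometric value of exp(mean(ln(unheated yield / heated yield))) clearly above one favors omitting heat. Grasses and SDS-based kits should still start at 65°C.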